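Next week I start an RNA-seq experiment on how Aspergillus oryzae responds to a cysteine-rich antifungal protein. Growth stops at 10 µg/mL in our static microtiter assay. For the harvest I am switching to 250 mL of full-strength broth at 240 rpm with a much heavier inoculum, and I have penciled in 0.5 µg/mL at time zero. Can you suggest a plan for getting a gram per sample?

A static MIC can greatly overstate what spores tolerate in vigorously shaken flasks. One sixtieth may block growth, and about half that may remove 95% of the harvest, despite stronger broth and heavier seeding. Your MIC/20 therefore risks yielding nothing.

Support for these numbers is limited, so test your final setup with twofold dilutions from 0.64 to 0.01 µg/mL and an untreated flask. Weigh the harvests and scale up a dose that reliably permits reduced growth.

If you want the acute response, which is a different question, expose two-day-old mycelium to 2.5 µg/mL for one to three hours.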